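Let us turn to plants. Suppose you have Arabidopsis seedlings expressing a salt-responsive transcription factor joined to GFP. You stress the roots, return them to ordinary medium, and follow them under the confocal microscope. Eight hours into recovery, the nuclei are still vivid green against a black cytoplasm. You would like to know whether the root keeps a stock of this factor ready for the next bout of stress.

Before you say yes, remember that you have joined two proteins with different lifetimes. GFP is a tough little barrel, and a cell can destroy its partner while leaving it fluorescent.

You may object that loose GFP would leak into the cytoplasm. In many organisms it does, but it appears to cross poorly in at least one fungus, and fragments that retain a nuclear targeting signal can also stay put. Imaging a GFP-only line will show you how free GFP distributes in your roots.

The deciding measurement, though, is protein size. Freeze roots at every imaging time, extract them cold with protease inhibitors, and run equal amounts on an anti-GFP Western blot. Include untagged roots, and keep the membrane down to free GFP at 27 kilodaltons. Now divide the unsaturated full-length band by the total of all GFP-specific bands. A consistently high fraction lets you use brightness. A falling one means you must follow the loading-normalized full-length band, in nuclear fractions if you mean the nuclear stock. Some fusions stay intact, so test each one. Until then, you have shown only that fluorescence lasts.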